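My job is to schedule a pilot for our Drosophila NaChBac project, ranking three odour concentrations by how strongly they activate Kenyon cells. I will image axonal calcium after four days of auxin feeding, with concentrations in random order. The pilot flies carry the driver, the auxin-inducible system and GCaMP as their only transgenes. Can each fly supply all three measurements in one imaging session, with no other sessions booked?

Adaptation could penalise whichever stimulus comes last, but random ordering keeps it from favouring one concentration.

Four days of induction followed by axonal imaging does sound familiar. A downstream signal can stay high when a second process takes over from the first. With the sodium channel NaChBac, Kenyon cell axons regain normal calcium responses despite hardly spiking, probably because the channel's slow depolarisations keep calcium coming in.

For that to happen, the cells have to express the channel. These flies have no NaChBac transgene, so auxin cannot induce it, and neither its plateaus nor any compensation for it can arise. This is ordinary odour imaging. I will book one session per fly, leave recovery intervals between pulses, and compare axonal ΔF/F within animals, counting each fly as one replicate.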